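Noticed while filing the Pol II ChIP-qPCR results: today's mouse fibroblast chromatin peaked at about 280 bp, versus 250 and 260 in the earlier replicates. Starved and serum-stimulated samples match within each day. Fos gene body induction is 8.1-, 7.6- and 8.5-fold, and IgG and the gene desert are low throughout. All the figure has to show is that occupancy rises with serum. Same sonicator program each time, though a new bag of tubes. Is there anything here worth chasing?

No, there's nothing to chase. Peaks of 250, 260 and 280 bp are ordinary day-to-day sonication variation, and all suit ChIP-qPCR. Your starved and stimulated samples match within each day, the negative controls are low, and Fos induction is about eightfold every time, so whether or not the tubes contributed, the conclusion stands.

Note the fragment size and new bag in your records, then make the figure with all three replicates shown as individual points.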